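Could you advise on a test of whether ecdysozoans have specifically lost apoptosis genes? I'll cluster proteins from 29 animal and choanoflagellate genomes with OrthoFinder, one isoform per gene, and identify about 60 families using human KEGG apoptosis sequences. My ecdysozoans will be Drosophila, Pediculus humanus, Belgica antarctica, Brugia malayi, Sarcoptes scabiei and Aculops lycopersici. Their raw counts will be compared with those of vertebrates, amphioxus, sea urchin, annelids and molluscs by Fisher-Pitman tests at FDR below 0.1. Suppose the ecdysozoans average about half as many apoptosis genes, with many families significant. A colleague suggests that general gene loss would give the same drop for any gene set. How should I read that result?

Let's ask when raw counts make a fair comparison. They work for genomes with broadly similar gene complements and similarly detectable homologues, so that a deficit in one pathway stands out against a level background.

Our six ecdysozoans don't provide that. Aculops has an extremely reduced genome, Sarcoptes, Pediculus and Brugia are parasites with compact gene sets, Belgica has one of the smallest insect genomes, and Drosophila has lost many ancestral families. Small genomes needn't have few genes, but these species have roughly 10,000 to 14,000, against 20,000 or more in most comparators. That ratio is already near one half, so the background could account for most or all of our effect. Vertebrate duplications and missed divergent homologues would widen the gap further.

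The Fisher-Pitman tests only ask whether the groups differ. A genome-wide deficit would make many families significant, and FDR control cannot remove that bias.

So our colleague's objection holds, and we should read the result as fewer detected apoptosis genes in these six species, with no demonstration of specific loss. We can draw many random sets of about 60 families from the same OrthoFinder run, matched for human membership, copy number in the comparators and divergence, and ask whether apoptosis falls unusually far. We should also add less reduced ecdysozoans, such as Priapulus, Tribolium and a spider, and map losses onto the tree. Only a deficit beyond that background would support specificity.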